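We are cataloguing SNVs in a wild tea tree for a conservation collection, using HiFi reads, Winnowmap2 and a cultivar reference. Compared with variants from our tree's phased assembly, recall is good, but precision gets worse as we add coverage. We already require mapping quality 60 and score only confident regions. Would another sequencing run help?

Probably not. Reads from DNA the cultivar lacks can map confidently onto repeats within your scored regions, hurting accuracy more than polyploidy would. More coverage reinforces those errors.

Test this with 10-fold and 30-fold reads simulated from your assembly. Call variants using everything, then using only reads originating mostly in regions aligning one-to-one with the reference. If precision recovers and the depth penalty vanishes, you have your cause.

Also try minimap2. It ties Winnowmap2 in humans but tends toward higher F1 in divergent plants. Evidence is slim, so compare them yourself.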